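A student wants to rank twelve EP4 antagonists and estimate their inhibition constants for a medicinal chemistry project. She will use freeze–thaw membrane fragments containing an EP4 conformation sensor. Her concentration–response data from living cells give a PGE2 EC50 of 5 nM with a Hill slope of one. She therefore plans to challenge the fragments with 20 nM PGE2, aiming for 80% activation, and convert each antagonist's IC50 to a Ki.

Question 1. Will her challenge dose give the activation she wants?

It probably will not. Fragmenting cells often lowers prostanoid receptor affinity, even when the buffer is unchanged and the readout has no amplification. She should anticipate an EC50 around 10 to 30 times higher, or 50 to 150 nM. Since fractional response equals A/(A + EC50), where A is the agonist concentration, 20 nM would give only about 12% to 29% activation. That leaves little signal to inhibit. The evidence is narrow and laboratories disagree, so she must measure the shift herself.

Question 2. How should she choose the dose?

First, she should expose one membrane sample to 50 nM PGE2 and then saturate it. The fraction f of the maximum reached at 50 nM gives a provisional EC50 of 50 nM × (1 − f)/f. Next, she should run eight half-log points from 1.5 nM to 5 µM, recentred if necessary, with living cells in parallel. Before normalizing, she should inspect raw baselines and amplitudes and establish that both curves plateau. Finally, she should use four times the fitted membrane EC50 to obtain 80% activation.

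Question 3. How should she calculate and report the constants?

For competitive antagonists at equilibrium, Ki is approximately IC50/(1 + A/EC50), using the membrane EC50. Suppose that value were 100 nM and she challenged with 400 nM. The correct divisor would be 5, whereas the cellular EC50 would give 81 and make every compound seem about 16 times too potent. That common error would preserve the ranking but spoil all the constants.

Antagonist affinity can also fall on disruption, so even correct values must be labelled as membrane measurements. Before quoting them for cells, she should compare Schild plots for her leading compounds in both preparations.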